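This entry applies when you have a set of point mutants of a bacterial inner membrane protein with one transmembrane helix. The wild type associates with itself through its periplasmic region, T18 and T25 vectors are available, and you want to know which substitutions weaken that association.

1. Delete the cytoplasmic tail and transmembrane helix, because anchored fusions can stay strongly positive despite real defects.
2. Tag the whole periplasmic region N-terminally with T18 and T25. Omit any signal peptide, so that it stays cytoplasmic, away from periplasmic partners.
3. Check wild type against empty vectors, since domains needing periplasmic disulfides or cofactors are unsuitable.
4. Put each mutation in both fusions, so both subunits are altered, and compare with wild type.
5. Immunoblot negatives, because degradation also removes signal.
6. Confirm representatives by crosslinking full-length protein, as this approach has had little validation.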